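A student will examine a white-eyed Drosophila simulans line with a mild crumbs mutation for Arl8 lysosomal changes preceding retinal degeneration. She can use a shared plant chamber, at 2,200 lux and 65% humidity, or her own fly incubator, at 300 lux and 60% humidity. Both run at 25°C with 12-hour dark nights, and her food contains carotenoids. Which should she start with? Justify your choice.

Model answer. The chambers differ chiefly in how hard they drive the process being examined. Gentle conditions seem prudent for a fragile mutant, but a partial loss of capacity may stay invisible until demand approaches the limit.

In white-eyed D. melanogaster with a mild crumbs allele, that demand comes from light, probably by way of rhodopsin turnover. Even controls align their Arl8 compartments reliably only with bright days. If D. simulans behaves similarly, the dim incubator could make an affected line seem normal.

She should start with the plant chamber. In the melanogaster mutant, 12-hour days at 2,100–2,500 lux with dark nights reveal enlarged, brighter compartments and leave the retina intact for ten days. A different species, allele and lamp still need a pilot, since some other mutants degenerate within that time at 1,200–2,000 lux despite dark nights.

She should measure the light at the vials and sample mutants and matched controls on days two, five and ten, about six hours after lights-on. A usable condition should give Arl8 rows in controls and intact, phalloidin-stained rhabdomeres in mutants. If the rhabdomeres deteriorate, she should shorten or dim the exposure and check both again.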